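Mild trypsin digestion lowers antibody binding to malaria-infected red cells even when the genes for the main target, PfEMP1, have been silenced. Some of that protein probably remains, so untreated silenced parasites give too high a baseline.

Similarly, a plant receptor engineered to prefer a synthetic chemical can still be triggered by plenty of its natural hormone, probably because some affinity survives. Two switches meant to be independent then interfere with each other inside the cell.

In each, engineering appears to leave behind an activity that users assume is gone.

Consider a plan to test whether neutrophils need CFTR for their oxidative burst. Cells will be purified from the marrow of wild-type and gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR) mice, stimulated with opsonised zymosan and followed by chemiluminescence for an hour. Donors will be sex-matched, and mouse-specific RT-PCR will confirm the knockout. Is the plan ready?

It too takes a designed restriction on trust. Human CFTR made outside the gut would, like leftover surface protein or hormone sensitivity, put activity into the negative condition. Mouse primers would miss it, and a real requirement could be overlooked.

Macrophages from this strain do express the supposedly intestinal transgene, so their normal responses cannot prove CFTR dispensable. For neutrophils this is a suspicion. Settle it by testing highly purified cells for both species' RNA and protein, with CFTR-expressing human epithelium as a positive control and transgene-free null cells as a negative. Unless the neutrophils prove deficient, use donors without the rescue transgene.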